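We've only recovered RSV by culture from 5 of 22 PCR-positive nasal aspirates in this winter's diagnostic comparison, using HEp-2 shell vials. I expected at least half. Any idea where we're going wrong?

The likeliest problem is loss of infectivity before inoculation, because RSV is very labile while its RNA remains detectable. Put aspirates straight into viral transport medium and inoculate within a few hours. Avoid freezing, especially at minus 20°C, and don't wait for the PCR result.

Avoid overnight refrigeration too, as many isolates lose infectivity faster at 4°C than at 20°C, probably because F loses its prefusion shape. Virus in aspirates may behave differently, so split a few fresh ones and compare immediate inoculation with your usual delay at each temperature.

Next is low viral load. Culture often fails above a Ct of about 30, so 5 of 22 could be reasonable with weak positives or late samples. Sort all 22 by Ct, delay, time in the fridge and freezing history. Failures among fresh samples below about Ct 25 point to the cells or method.

HEp-2 cells lose sensitivity when overgrown or extensively passaged. Thaw low-passage, mycoplasma-free stock and use it at 70 to 80% confluence. Inoculate 200 µL, spin at 700 g for 45 to 60 minutes, and maintain in 2% fetal bovine serum.

Finally, relying on syncytia will miss positives. Stain by immunofluorescence at 48 hours, with a duplicate at day four or five.

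Before using more specimens, titrate a known RSV stock on your current and fresh cells, since a strong undiluted control can hide poor sensitivity. If both perform well, try one blind passage of the low-Ct failures, or add a second line such as A549.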